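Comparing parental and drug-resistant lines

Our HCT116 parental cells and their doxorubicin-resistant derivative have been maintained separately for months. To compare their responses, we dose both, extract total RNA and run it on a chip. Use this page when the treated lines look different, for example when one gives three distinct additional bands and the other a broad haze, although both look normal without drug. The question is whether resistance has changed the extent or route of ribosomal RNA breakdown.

Most people would first re-extract the hazy sample and search for a nuclease in the banded one. Yet haze between 28S and 18S and below 18S is typical of clean cells after chemotherapy. Mycoplasma can convert it into distinct bands and may exaggerate the damage, so infection in one line could masquerade as a resistance trait.

1. Screen the actual experimental cultures of both lines by Mycoplasma PCR. Replicates inherit their stock's infection, and untreated RNA can look normal despite it. Until results arrive, flag the bands as possibly caused by contamination and suspend mechanistic claims.

2. Replace any positive line, or cure and retest it, then redo the comparison. Bands that become haze point to infection. Only those present in clean cells justify cleavage studies. Shape alone cannot decide, because apoptosis and antiviral responses also make bands, and the generality of the infection effect is unknown.

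3. Expose both lines across 1–10 µM doxorubicin and 24–72 hours, processing untreated wells simultaneously. Increasing haze beside intact controls weighs against extraction damage.

4. Divide total abnormal area, including haze, by the sum of the 28S and 18S areas. Apply the same boundaries and normalize each line to its own control to allow for baseline differences. This disruption index may differ from published, proprietary scores.

5. Select doses yielding more than roughly 5 ng/µL RNA. Declare every sample too damaged to score, or the sensitive line will appear less affected than it is.

6. Blot with probes to both 28S ends to distinguish its fragments from bacterial rRNAs of around 1.5 and 2.9 kb. Infection can still influence fragments of host origin.

7. Verify killing by a drop below pretreatment counts, failure to regrow after drug removal and increased sub-G1 content. A low index cannot establish resistance. Present disruption in clean lines as a correlate of death, leaving the enzyme and pathway open.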